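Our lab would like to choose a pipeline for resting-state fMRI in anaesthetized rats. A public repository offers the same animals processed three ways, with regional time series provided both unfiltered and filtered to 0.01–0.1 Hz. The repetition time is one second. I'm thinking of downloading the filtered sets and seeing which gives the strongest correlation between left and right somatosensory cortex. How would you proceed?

Verify the filtering before ranking anything. In the human ABIDE I release, the NIAK pipeline's "filtered" regional series without global signal regression are unfiltered copies. Whether your repository has a similar fault needs checking, since it would confound pipeline with filtering. For several rats, subtract each pipeline's variants; zero everywhere means nothing changed. Then examine spectra for a steep fall above 0.1 Hz. If only filtered files show it, proceed. Otherwise, confirm across animals and match: compare filtered series throughout if both variants show it, and unfiltered series throughout if neither does.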